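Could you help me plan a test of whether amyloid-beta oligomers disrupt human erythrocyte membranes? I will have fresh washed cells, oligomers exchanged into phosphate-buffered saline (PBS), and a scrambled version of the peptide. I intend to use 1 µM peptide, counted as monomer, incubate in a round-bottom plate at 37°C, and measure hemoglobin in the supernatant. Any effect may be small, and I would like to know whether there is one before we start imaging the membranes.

Give the plate two baselines, PBS alone and PBS with bovine serum albumin (BSA). Fresh human red cells have reportedly lysed in plain PBS in this sort of assay, and by implication less with BSA. If your oligomers lower that background while damaging some cells, they could equal PBS and be wrongly dismissed.

1. Use 5 × 10^7 cells in 100 µL per well. Set up oligomers, scrambled peptide, PBS and BSA in triplicate. No BSA concentration is established, so begin at 1 µM in the same buffer. This is a workable layout, though it has not been shown to outperform PBS alone.

2. Include time-zero samples, separated immediately, and detergent wells for full lysis.

3. Incubate for 1.5 h at 37°C, pellet the cells and read the supernatants at 540 nm, diluting into the linear range. Calculate percent lysis as 100 × (sample − time zero)/(full lysis − time zero), for the baselines too.

4. If every negative control is high, inspect the buffer, cells and plates first. If PBS and BSA agree and remain near time zero, subtract either.

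5. If they differ, oligomers clearly above both are hemolytic. Hold off on a reading that equals PBS or lies between them. Albumin might mask damage that other proteins do not, in which case a BSA zero would incriminate a harmless peptide.

6. When PBS exceeds BSA, repeat the plate with triplicate wells of an unrelated inert protein at 1 µM. If it lowers background as far as BSA, take the protein control as zero. Otherwise, report both baselines.

7. In that unresolved case, accept a reading at or below PBS as hemolysis only if it grows with dose or falls specifically with an inactive variant or inhibitor. Add any inhibitor to the baselines too. Lower lysis with your scrambled peptide supports real activity, but it cannot be zero if it retains some.

Go on to imaging if the oligomers exceed the baseline you have validated, exceed both, or pass step 7.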